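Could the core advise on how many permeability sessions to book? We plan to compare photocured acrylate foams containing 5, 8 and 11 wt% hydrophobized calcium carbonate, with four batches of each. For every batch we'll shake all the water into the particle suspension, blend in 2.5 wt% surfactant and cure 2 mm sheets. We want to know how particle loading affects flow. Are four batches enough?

Before counting batches, we noticed that a small amount of one stabilizer is being asked to act on droplets already coated by another. When two agents compete for a surface, the result can depend on which gets there first, and replication simply repeats any handicap built into the order.

In your sheets, the carbonate gets there first, and the surfactant that should open the pores comes last. With coated hydroxyapatite, that sequence can yield stable emulsions that cure closed, probably because too little surfactant crosses the particle layer. If carbonate behaves likewise, all twelve batches could read near zero, suggesting wrongly that loading has no bearing on flow. The evidence is qualitative, comes from a redox-cured material and is not consistent across laboratories, so yours needs its own test.

Please book one electron microscopy session first. At the middle loading, shake in two thirds of the water, add the surfactant diluted in an equal mass of monomer, and then shake in the last third. The aim is to offer it new interface once most particles are anchored. Don't substitute a centrifugal mixer, which may not emulsify a particle system. At the same dose, make one batch your way and one with surfactant premixed, although that one may never form a stable emulsion.

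We'll look for windows in the fractured sheets. If adding surfactant before the last water opens them best, adopt that order throughout, and use its batch-to-batch scatter to set your replicate number.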